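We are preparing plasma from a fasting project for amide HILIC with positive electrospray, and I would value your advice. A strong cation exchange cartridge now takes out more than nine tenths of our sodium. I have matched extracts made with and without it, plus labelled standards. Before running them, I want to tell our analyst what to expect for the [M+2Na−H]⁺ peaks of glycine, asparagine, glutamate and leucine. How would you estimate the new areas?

Most people would scale every adduct down along with the sodium. That could give the wrong direction for three of your four compounds. Sodium also suppresses ionization, and removing most of it can restore more signal than is lost through reduced adduct formation. Here is what I would do.

1. Run an extract made without the cartridge and trace m/z 226.95, the sodium formate cluster.
2. Place each amino acid relative to that peak. If glycine, asparagine and glutamate elute later, tell your analyst to expect larger adduct areas. Expect a smaller one for leucine, which is early and less polar.
3. Measure absolute areas in both extract types, keeping adducts and protonated ions separate. Their ratio can fall even while both grow.
4. Infuse your labelled standards after the column while injecting each extract and a solvent blank. For each ion, plot 100 × (extract signal / blank signal) − 100. Less negative values after cleanup indicate relieved suppression.

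The pattern has limited support and its explanation is unproven, so take the size of each change from your own runs.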